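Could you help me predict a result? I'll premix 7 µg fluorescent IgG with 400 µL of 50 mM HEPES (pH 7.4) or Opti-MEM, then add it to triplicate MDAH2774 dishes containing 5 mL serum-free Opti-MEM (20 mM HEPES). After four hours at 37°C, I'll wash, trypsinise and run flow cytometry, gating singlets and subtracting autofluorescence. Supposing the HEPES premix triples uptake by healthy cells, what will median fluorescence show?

The HEPES premix dishes should show about three times the median fluorescence of the Opti-MEM premix dishes after autofluorescence subtraction. Assuming the increase is spread across the population, you will see the whole singlet peak shift to the right.

It is natural to wonder whether the extra HEPES could injure cells and let antibody leak in, but the dilution settles that. Adding 0.4 mL of 50 mM HEPES to 5 mL of medium containing 20 mM gives about 22 mM, compared with about 20 mM in the control. Both are within the 10 to 25 mM routinely used in culture. The premix is at pH 7.4 and makes up only about 7% of the final volume, so it will barely alter pH and will lower osmolality by only a few percent. Four hours under those conditions gives no reason to expect extra death or membrane damage. Only the antibody spends time in 50 mM HEPES.

Both groups receive the same IgG concentration, about 1.3 µg/mL, and washing followed by trypsinisation should remove much of the surface-associated material, leaving mainly internalised label. Subtracting autofluorescence then makes the signal roughly proportional to uptake. For example, if untreated cells have a median of 100 and the control dishes read 300, the HEPES dishes should read around 700, giving corrected values of 200 and 600.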